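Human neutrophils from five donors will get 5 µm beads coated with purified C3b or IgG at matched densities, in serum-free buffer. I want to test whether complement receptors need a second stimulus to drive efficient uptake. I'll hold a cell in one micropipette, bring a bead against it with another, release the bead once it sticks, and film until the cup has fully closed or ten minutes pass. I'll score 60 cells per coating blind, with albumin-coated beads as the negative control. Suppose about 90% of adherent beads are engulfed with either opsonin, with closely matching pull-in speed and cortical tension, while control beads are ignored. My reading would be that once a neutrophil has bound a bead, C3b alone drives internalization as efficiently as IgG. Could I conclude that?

My claim starts after binding, so different sticking probabilities wouldn't undermine it. Bead size and coating density are matched, scoring is blind, and filming cup closure separates engulfment from attachment. A 90% endpoint could conceal a slower route, but matching pull-in speeds argue against that.

Is C3b really acting alone, though? Serum-free buffer excludes opsonins from the medium, but not anything arriving with the protein. If my C3b comes from plasma, it could carry trace IgG. A 5 µm bead has about 80 µm² of surface, so a dense coat of 10,000 molecules per µm² with 0.5% contamination would carry about 4,000 IgG molecules. That could plausibly supply an Fc signal while C3b supplies adhesion. Matching mechanics would fit either shared engulfment machinery or shared Fc signaling, and albumin beads can't distinguish these because they never receive the C3b preparation.

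Then there is the handling. Each cell is isolated, aspirated and pressed against a bead, any of which could prime it. At first that seems to cancel, since both coatings get the same treatment. But Fc receptors can drive uptake without priming, and whether complement receptors can is my whole question. A stimulus from the pipette could lift C3b uptake to 90% while barely changing IgG uptake. Ignored albumin beads don't exclude this, because a primed cell may still ignore a bead with no ligand. Equal cortical tension doesn't either, since both groups could be equally primed.

So I could get exactly this result even if complement receptors do need a second stimulus. I haven't shown that either hidden stimulus is present, but nothing in the design rules them out. I could conclude only that bound C3b-coated beads are engulfed as efficiently as IgG-coated beads by pipette-held cells.

Before writing "C3b alone," I'll repeat the comparison with FcγRIIA and FcγRIIIB blocked by Fab fragments, checking that IgG uptake collapses while C3b uptake persists. I'll also score internalization per bound bead in minimally handled cells without pipettes, with and without deliberate priming. I'll make the stronger claim only if C3b uptake survives Fc blockade and matches IgG in the unprimed, unheld cells.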